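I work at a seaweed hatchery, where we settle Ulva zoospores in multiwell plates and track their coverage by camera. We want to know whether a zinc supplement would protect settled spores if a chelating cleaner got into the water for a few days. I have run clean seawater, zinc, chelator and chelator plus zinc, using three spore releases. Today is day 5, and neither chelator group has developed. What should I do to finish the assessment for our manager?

Keep the plates going, because your manager needs to know whether the crop will resume growing once the water is clean. Today's pictures cannot answer that. Spores that zinc has kept alive but inactive would be just as tiny as those that died.

1. Save today's coverage as the end-of-exposure value.
2. Drain and refill every well in the same way with your normal seawater medium, omitting the cleaner and the supplement. Check that the spores stayed attached.
3. Photograph the same fields in roughly four days, allowing longer if development is slow. Look for real germlings, since mineral deposits can fool the camera.
4. For each release and date, subtract coverage in the chelator group from coverage in the chelator-plus-zinc group.

If the zinc group consistently pulls ahead, report that it improves recovery. Matching regrowth means this exposure was reversible anyway. If both stay bare, try a weaker or briefer exposure before rejecting zinc. I cannot promise that Ulva shows delayed protection, but these extra days let you check directly.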